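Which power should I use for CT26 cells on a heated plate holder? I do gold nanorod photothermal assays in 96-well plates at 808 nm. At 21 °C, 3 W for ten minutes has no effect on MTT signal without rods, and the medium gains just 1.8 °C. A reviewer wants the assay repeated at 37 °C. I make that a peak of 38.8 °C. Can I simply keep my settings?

Best answer: Expect 3 W to harm your rod-free cells. The power they tolerate can fall about three- to fivefold with that change, even when bench warming is so small. Your 38.8 °C, and any thermal dose derived from it, describes bulk medium. Cells in the beam may run hotter, and you have given up 16 degrees of headroom.

Run a fresh series without rods at 37 °C, beginning at a tenth of your setting: 0, 0.3, 0.6, 0.9, 1.2 and 1.5 W. Keep the holder, plate, volume and duration as they will be in the assay. After 24 hours, divide blank-subtracted MTT signal by that of unlit wells warmed for the same time. Add cell counts to a death stain, because missing cells will not stain.

Pick a power below the first dip that keeps 90% viability over three runs. Then compare untreated, light-only, rod-only and combined wells, using a nontoxic rod dose and washing first.

The factor comes from sparse evidence and will vary with beam and heater, so trust your own curve.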